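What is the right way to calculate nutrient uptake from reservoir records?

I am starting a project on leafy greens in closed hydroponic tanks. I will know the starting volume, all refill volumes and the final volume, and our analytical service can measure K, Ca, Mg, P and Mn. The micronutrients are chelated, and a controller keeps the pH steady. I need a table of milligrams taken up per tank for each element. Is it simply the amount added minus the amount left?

A fall in the dissolved amount tells you that an element left the water, but it does not tell you where it went. For most nutrients, the plants account for it within about 10%, so your subtraction should serve for K, Ca, Mg and P. Manganese is less predictable. In some systems the crop contains all the depleted Mn, while in others it contains under half. Chelation, steady pH and good balances for other elements do not tell you which kind you have.

Get the Mn entry from the plants, as follows.

1. Have the freshly mixed solution analyzed, since it may differ from the recipe. Add up what enters through the first fill, refills and pH dosing.
2. At harvest, record the remaining volume and sample it.
3. Sort the plants into roots, mature leaves, young leaves and any stems. Obtain a dry weight and an analysis for each. Older leaves can be several times richer in Mn than new ones, so sampling only new growth understates the total.
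4. Compute uptake (mg) as the sum of dry mass (kg) × concentration (mg/kg) over all parts.
5. Compute recovery as (uptake + final concentration × final volume) / total input for all five elements, preferably over several crops.
6. Compare the recoveries. A shared deviation points to volume or drying errors, and a single value above 110% calls for checking the fresh solution for excess. Low Mn with the others at 90 to 110% suggests a loss specific to Mn.

List any such shortfall as "unaccounted for," and do not credit it to the roots, which may contain little. Precipitation and microbial oxidation are plausible but unproven explanations. Analyzing an acid rinse of the tank surfaces may help you trace it.

If you cannot analyze tissue, enter Mn depletion as an upper bound on uptake, with no correction factor.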